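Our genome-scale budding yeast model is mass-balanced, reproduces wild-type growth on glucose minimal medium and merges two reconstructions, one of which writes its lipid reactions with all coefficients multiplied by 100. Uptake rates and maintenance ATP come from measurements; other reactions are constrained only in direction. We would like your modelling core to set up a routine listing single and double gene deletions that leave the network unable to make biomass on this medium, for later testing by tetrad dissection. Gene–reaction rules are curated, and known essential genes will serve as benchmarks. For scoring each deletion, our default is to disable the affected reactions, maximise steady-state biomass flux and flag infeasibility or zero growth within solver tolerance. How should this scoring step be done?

The first thing to settle is whether the hundredfold lipid coefficients can affect the score. Multiplying every coefficient in a reaction by 100 means that the same chemical conversion is represented by one hundredth of the flux. That would matter if the reaction had a finite capacity, but yours are constrained only in direction. Every steady state in one notation therefore has a counterpart in the other, with the same biomass production.

The scaling would also matter if we scored mutants by minimising total flux or distance from the wild-type flux distribution, since the lipid reactions would then be underweighted. Maximising biomass involves no such sum. Nor does it require us to believe that mutants grow optimally, because a maximum of zero means that no permitted flux distribution makes biomass, which is precisely your question.

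Numerically, the larger coefficients do magnify small violations of a direction constraint. At a feasibility tolerance of 10⁻⁹, however, the resulting leak would be around 10⁻⁷ mmol per gram per hour. Even a minor lipid needed at 10⁻⁴ mmol per gram requires a hundred times that to support growth at 0.1 per hour, so I would expect any artefact to appear as marginal growth.

The measured constraints can also decide feasibility. Maintenance ATP imposes a compulsory demand, but a mutant that cannot meet it cannot grow under your model's assumptions, so flagging it is appropriate. Uptake rates would likewise become demands if entered as fixed values. A respiratory mutant, for example, could fail simply because it was forced to consume oxygen at the wild-type rate. Treating those rates as ceilings avoids this.

Your curated rules handle isoenzymes and complexes when both deletions are evaluated together, and the essential genes will help expose gaps or spurious bypasses from the merger. Regulation and spore germination lie outside the model, but the list claims only metabolic inability, and the tetrads will test actual viability.

We should use your default: disable the affected reactions, maximise steady-state biomass and flag infeasibility or zero growth. In setting it up, we would enter measured uptakes as upper limits and use a tight feasibility tolerance of about 10⁻⁹.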